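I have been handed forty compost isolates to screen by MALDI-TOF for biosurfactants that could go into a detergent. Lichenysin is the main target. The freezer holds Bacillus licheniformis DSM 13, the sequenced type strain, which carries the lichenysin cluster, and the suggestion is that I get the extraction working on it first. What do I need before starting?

First I need a different control. DSM 13 shows no lichenysin by MALDI-TOF, its cluster perhaps being silent, so I could spend weeks adjusting an extraction that already works. I will request a strain whose lichenysin has been chemically confirmed.

I will grow that producer, DSM 13 and the isolates together in Landy medium at 30°C, taking cells and supernatant from each flask at 24 and 72 hours. A loop of cells gets 15 minutes of vortexing in 50 μl of 50% acetonitrile with 0.1% trifluoroacetic acid, then a spin. I will acquire positive reflector spectra over m/z 400–3500 with cyano-hydroxycinnamic acid and fragment the candidates.

Lichenysin appears in both fractions, but any pumilacidin makers among my isolates will show their product mainly in the surface extract. Bacillibactin in a supernatant tells me nothing about either biosurfactant.

Each isolate gets scored on its own spectra, with negatives logged as undetected under these conditions provided the producer gives its peaks. I will set up the extraction on the producer.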